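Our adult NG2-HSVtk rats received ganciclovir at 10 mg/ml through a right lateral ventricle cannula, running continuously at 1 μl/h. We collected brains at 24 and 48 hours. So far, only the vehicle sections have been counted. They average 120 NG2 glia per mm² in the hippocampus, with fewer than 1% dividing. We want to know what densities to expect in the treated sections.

Treat virtually the whole population as vulnerable within two days. The reason lies in how the final count arises.

Ganciclovir mainly kills dividing cells that express HSVtk. If the dividing share stayed below 1%, loss would be slow. However, NG2 glia divide to replace dead neighbors, and continuous infusion means the drug is waiting when they do. Each death probably recruits further victims, so the resting rate governs only the start.

Your daily dose is 10 mg/ml × 1 μl/h × 24 = 240 μg. At that dose, expect about 85% loss in one day and over 99% in two. Since remaining density equals control density × surviving fraction, predict roughly 120 × 0.15 = 18 cells per mm² at 24 hours, with wide scatter, and about one or fewer at 48 hours. Do not adjust these upward for the low resting rate.

Results are mixed across laboratories, so check by counting NG2/Olig2 double-positive cells in each hemisphere separately. Also confirm that Olig2-positive, NG2-negative cells have not increased, which would suggest marker loss.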